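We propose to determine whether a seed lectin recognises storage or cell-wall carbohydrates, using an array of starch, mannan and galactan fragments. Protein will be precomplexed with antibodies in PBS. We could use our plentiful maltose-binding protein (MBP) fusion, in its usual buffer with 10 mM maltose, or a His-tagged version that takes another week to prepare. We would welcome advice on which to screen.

The first option assumes that a large excess of a weak competitor will silence an unwanted binding site. Where the immobilised ligands are stronger than the competitor, some binding can survive, probably helped by multiple attachments between clustered protein and crowded spots. What remains looks selective because only the best ligands retain it.

Your unwanted site belongs to MBP, and its best ligands are the starch fragments. You could therefore report a storage-carbohydrate lectin on the strength of its tag. Maltose at 10 mM, roughly 10,000 times its Kd, can leave MBP on maltotriose and longer chains.

The effective blocker is maltotriose, which binds about sixfold more tightly. However, it might also inhibit a true starch-binding lectin, so blank spots would leave your question unanswered. Spend the week and screen the His-tagged version. If you use the fusion for follow-up work on mannans and galactans, preincubate it for 15 minutes with 10 mM maltotriose, keep that concentration during binding, and wash with 1 mM. Confirm that matched MBP alone binds the starch spots without competitor and leaves them blank with it.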